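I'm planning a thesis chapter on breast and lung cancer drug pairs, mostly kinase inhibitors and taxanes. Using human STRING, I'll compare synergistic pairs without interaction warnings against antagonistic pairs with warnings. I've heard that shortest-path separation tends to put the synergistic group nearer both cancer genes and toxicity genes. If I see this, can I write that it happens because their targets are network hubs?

**Best answer:** Only as a candidate explanation. In most cancers, synergistic unflagged pairs do lie nearer both gene sets, so closeness doesn't mark warnings. More central or more numerous targets could be responsible, but so could real toxicity: these drugs can damage the heart and nerves, even without an interaction warning.

Network propagation followed by enrichment mostly scores synergistic unflagged pairs higher for disease, and antagonistic flagged pairs higher for general toxicity and liver injury. Heart and nerve scores stay higher in the synergistic group. Compare your groups that way, and present both explanations as hypotheses.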